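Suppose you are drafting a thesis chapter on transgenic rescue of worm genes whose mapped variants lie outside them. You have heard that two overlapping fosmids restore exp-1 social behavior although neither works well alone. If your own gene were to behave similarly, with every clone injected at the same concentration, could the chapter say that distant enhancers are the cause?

Rescue reflects everything in the injected mixture. Adding a second fosmid widens the span, doubles the fosmid DNA and introduces more genes, all at once. It follows that you can credit only the mixture. Distant enhancers and protection from silencing remain possible explanations, as they do for exp-1.

Separating sequence from amount requires equal target gene dose, total DNA and marker, with at least three lines per mixture. If only the pair still rescues, extra sequence matters, and disrupting your gene tests whether rescue depends on it. Until then, write that the pair rescues and present enhancers as a hypothesis.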